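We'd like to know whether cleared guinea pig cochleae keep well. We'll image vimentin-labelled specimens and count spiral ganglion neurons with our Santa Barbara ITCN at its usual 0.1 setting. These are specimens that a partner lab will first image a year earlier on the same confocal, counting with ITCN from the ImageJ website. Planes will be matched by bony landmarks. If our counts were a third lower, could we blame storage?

Sampling different parts of the ganglion would be most people's worry, but your matched planes take care of that.

However, the software changes between your two time points. When a later measurement applies a stricter test of what counts, objects seem to vanish from an unchanged specimen.

Yours is the stricter test. Your partner's version reportedly has no threshold adjustment and sits at 0.0, where it detects about 1.6 times as many neurons as a human counter, probably by keeping dim peaks. Perfectly preserved cochleae would show about the drop you describe, and you might discard a good archive.

Ask for the original images, and run both sets through the UC Santa Barbara version at 0.1, with identical size settings. If only their numbers are available, multiply their whole-cochlea means by about 0.63 and leave yours untouched. That conversion is approximate, so attribute a small remaining loss to storage only after recounting both sets alike.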